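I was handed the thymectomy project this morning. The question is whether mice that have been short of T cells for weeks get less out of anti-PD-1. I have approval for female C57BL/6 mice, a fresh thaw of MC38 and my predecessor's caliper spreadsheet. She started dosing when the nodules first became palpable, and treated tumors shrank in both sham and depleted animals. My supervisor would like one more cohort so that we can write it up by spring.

Before repeating this, I need to ask whether it could have shown a difference. A few functional T cells may be all it takes to control a tiny MC38 nodule. Another cohort, however well matched, could hide the same defect.

I'll make the hosts with 200 µg intraperitoneal anti-Thy1.2, thymectomy one week later and six weeks of recovery. I want blood T cells under 20% of sham levels. Surgery alone would leave roughly 40%, and for that mild deficit B16F10 would be the better tumor. Then I'll inject 100,000 MC38 cells subcutaneously in the thigh.

Do I need radiation? I don't know yet. Labs get conflicting results with anti-PD-1 alone against bigger MC38 tumors, so I'll pilot several sizes, including 100–200 mm³. Both hosts must be included, since responding shams tell me nothing about the gap. If a gap appears, I have my design.

If small tumors respond in everyone and large ones in no one, I'll add chemoradiotherapy. It probably frees antigen and makes expansion in the nodes limiting, which could leave only shams benefiting. At 100–150 mm³ (length × width²/2), I'll randomize each host to anti-PD-1 or isotype. That is day 0, when everyone gets 12 Gy locally, body shielded, and cisplatin once at 4 mg/kg intraperitoneally. Antibodies follow at 10 mg/kg intraperitoneally on days 2, 5 and 8.

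This regimen has little evidence behind it, so it needs its own pilot. I need sham tumors to regrow on isotype and do clearly better on anti-PD-1. Without that benefit, I can't interpret anything. Equal benefit across hosts would send me to a tougher setting.

I'll measure three times a week to our humane endpoint and test host × treatment × time on log volume in a mixed model. Extra mice on days 6, 9 and 12 will give me tumor CD8 counts split by PD-1, since bystanders can pad the total, and absolute nodal CD44-positive, PD-1-positive CD8 counts.

The paper must list every setting I try, and I won't claim this reproduces immune aging.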